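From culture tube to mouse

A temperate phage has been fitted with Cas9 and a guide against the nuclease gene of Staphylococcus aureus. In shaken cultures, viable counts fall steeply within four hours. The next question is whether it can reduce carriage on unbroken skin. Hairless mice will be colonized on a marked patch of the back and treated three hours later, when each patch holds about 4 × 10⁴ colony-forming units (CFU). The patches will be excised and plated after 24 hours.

Most people would first pipette on phage in buffer, allow time for adsorption, and let the spot dry. This can give no detectable killing even at a multiplicity of infection (MOI) of 500. The phage supplies only instructions, and the cell has to produce Cas9 and guide RNA itself. Killing takes hours, whereas the droplet lasts roughly a quarter of an hour, and dried cells probably express the payload poorly. The remedy is a hydrogel that holds water at the site.

1. Obtain a sterile aqueous gel with no antimicrobial ingredients. Check that both phage and bacteria survive in it.
2. Multiply MOI by CFU at treatment to get the dose, then divide by stock volume to get the titer. Here, 500 × 4 × 10⁴ gives 2 × 10⁷ particles, or 10 µL at 2 × 10⁹ per mL.
3. Just before treatment, stir this gently into about 40 µL of gel. Make matching gels with non-targeting phage and without phage, because wetting can itself affect growth. To test the vehicle, also give both phages in buffer.
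4. Anesthetize the mouse and spread the gel across the full patch from a positive-displacement pipette.
5. Leave the coating wet. Let the animal wake alone, away from loose bedding, before it rejoins its cage.
6. Run a pilot to compare the duration of moisture with the four-hour broth killing time. If evaporation or grooming cuts it short, give every group more gel or a non-absorbent cover, and include bacteria from covers in the harvest.

Within each vehicle, subtract the targeting group's mean log₁₀ CFU from the non-targeting group's. A disappointing difference calls first for a hydration check, ahead of more phage or a new guide.

The evidence is narrow and concerns recently colonized skin. The expression mechanism is inferred, and gel may also help by keeping phage in contact with cells.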